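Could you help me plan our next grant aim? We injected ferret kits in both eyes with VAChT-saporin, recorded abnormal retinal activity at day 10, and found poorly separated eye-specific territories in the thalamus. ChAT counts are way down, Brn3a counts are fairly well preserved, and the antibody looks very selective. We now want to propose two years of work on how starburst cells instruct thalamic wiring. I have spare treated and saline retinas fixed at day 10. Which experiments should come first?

Start with those spare retinas, because the whole aim assumes that you made a starburst-only lesion. Antibody staining cannot establish that. A conjugate acts on whichever living cells take it up and are vulnerable, and it can eliminate most horizontal cells while leaving ganglion cells largely in place. Neither of your markers would reveal this.

Cut through the full retinal depth at equivalent eccentricities, and add calretinin and DAPI to your panel. Above all, make a separate tally of horizontal cells at the outer border of the inner nuclear layer. Using cells per millimeter, averaged by animal, express each class's depletion as 1 − (treated / saline) and set it against the ChAT depletion. Measure thickness, and verify any horizontal cell deficit with calbindin. This side effect is not well characterized across regimens, so yours may differ.

If other classes are convincingly preserved, your premise is much stronger. Otherwise, frame the aim around how disrupted retinal circuitry affects thalamic wiring, and budget for an independent, more selective manipulation to isolate the starburst contribution.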